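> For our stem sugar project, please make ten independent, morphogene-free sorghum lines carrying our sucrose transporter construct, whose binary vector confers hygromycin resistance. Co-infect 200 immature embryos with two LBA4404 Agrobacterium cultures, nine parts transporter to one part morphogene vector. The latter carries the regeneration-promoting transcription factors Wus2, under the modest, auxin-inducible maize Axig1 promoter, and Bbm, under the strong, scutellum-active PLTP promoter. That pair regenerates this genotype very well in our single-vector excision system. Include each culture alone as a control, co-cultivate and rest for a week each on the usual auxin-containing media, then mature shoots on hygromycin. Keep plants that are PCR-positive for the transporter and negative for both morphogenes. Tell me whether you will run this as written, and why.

I need plants from cells that took up the transporter but did not keep the morphogenes, so I should work out what would make those cells regenerate. The nine-to-one mixture favors transporter-only cells, and hygromycin should remove cells lacking that construct. Some will receive both T-DNAs, but PCR will identify those plants. Auxin is present for two weeks, so Axig1 should be induced. None of that looks like the weak point.

The success of the excision system is less reassuring than it sounds. There, the cell that regenerates makes both factors itself and loses the genes afterward. Here, the cell I want must mostly get its stimulus from a neighbor. I know that Wus protein can move between cells and stimulate embryo formation nearby, whereas I have no comparable reason to count on Bbm moving. This vector puts the strong promoter on the factor that probably stays home and the modest promoter on the one that must travel.

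So a morphogene recipient gets a combination known to regenerate well, while its neighbors get only a small share of modest Wus2 output. After selection, I would expect mainly cotransformed plants, which I must discard, and few clean ones. Transient morphogene expression in transporter cells could rescue some, as could unaided regeneration, but I cannot count on either for ten independent lines from 200 embryos. The single-culture controls would show the baseline without improving that yield.

Would more morphogene culture help? It would add source cells, but also increase cotransformation, and each source would still be weak. Stronger Wus2 expression addresses the actual shortfall. Sustained high Wus2 also tends to prevent normal regeneration of the cells carrying it, which would work in my favor.

I will not run this as written. I am fairly confident that the helper is poorly suited, though low yield remains a prediction. I will replace it with a vector carrying Wus2 under the strong PLTP promoter, without Bbm, and keep the ratio, controls, selection and PCR screen.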